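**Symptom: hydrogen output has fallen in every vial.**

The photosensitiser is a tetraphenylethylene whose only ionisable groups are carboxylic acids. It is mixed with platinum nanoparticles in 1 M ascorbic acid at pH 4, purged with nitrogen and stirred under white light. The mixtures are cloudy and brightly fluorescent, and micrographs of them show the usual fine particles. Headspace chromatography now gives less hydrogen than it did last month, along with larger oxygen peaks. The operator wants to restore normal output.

**Likely cause: air entering the vials or the sampling line.**

Flexible emitters can lose their activity when the donor solution dissolves them. This happens with cationic dyes in concentrated ascorbate, which then need an anion such as iodide to assemble. The dye here carries carboxylic acids, so acidity triggers its assembly, and the bright particles show that it has aggregated in the reaction medium. Keep the formulation and carry out the ordinary gas checks.

1. Inject a hydrogen standard. If its peak is low too, check the syringe, inlet septum and carrier flow, then recalibrate before judging any samples.
2. Inject pure nitrogen with the same syringe. An appreciable oxygen peak means that air is entering during sampling or injection.
3. Inspect the vial rims and fit new septa. Repeatedly punctured septa let hydrogen out and air in.
4. Seal a known amount of hydrogen in a purged vial containing water. Sample it immediately and again after a normal run time, allowing for the gas withdrawn. Any further loss points to the seal.
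5. Check the purge. The inlet needle should reach into the liquid, and the vent should be clear. Residual oxygen competes for electrons and can consume hydrogen on platinum.
6. Prepare fresh ascorbic acid and confirm pH 4, because stored solutions oxidise in air.
7. Measure the irradiance at the vial position and confirm that every stirrer turns.
8. Run fresh replicate vials with a dark control, measuring oxygen and hydrogen at the start and at regular intervals.

The fault is cleared when oxygen stays near the nitrogen blank and hydrogen returns to its usual range. If the vials are tight and output remains low, try a fresh batch of platinum nanoparticles.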